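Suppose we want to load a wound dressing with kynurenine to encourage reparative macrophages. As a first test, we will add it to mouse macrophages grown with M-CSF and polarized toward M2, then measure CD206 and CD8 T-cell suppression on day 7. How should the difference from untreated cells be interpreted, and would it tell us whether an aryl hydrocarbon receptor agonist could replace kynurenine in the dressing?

Start with how a response arises. If an added compound acts directly, the time to a visible change is the cells' response time, R. If it must first be converted, active material takes some time, C, to accumulate, so the change appears at roughly C + R. A harvest between R and C + R detects an added product but misses its precursor.

GM-CSF-grown mouse M2 macrophages fit this pattern. Quinolinate works by days 6–7, whereas its precursor kynurenine works, more weakly, by days 9–10 and requires kynurenine 3-monooxygenase (KMO) and kynureninase. With M-CSF, neither the delay nor that requirement can be assumed.

Two tests follow. First, compare vehicle with 20 µM of each metabolite in both windows, extending the culture if measured conversion is slow. Second, repeat each arm with the KMO inhibitor UPF648, checking viability and confirming lower quinolinate in kynurenine-treated medium. A conversion-dependent response will shrink, while quinolinate, entering below the block, will retain its activity.

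We will therefore add the late harvest and inhibitor arms before considering any substitute agonist.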